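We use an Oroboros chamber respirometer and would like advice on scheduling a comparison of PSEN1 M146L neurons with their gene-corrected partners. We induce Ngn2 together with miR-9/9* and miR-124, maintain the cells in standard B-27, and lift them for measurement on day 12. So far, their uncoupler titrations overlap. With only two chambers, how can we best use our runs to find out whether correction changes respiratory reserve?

Overlapping traces can arise well before cells reach the chamber. Standard B-27 provides antioxidants throughout culture, probably relieving the stress that would erode the mutant's reserve. That applies whichever instrument reads the oxygen.

Give priority to pairs grown in B-27 minus antioxidants from day 5, with medium changes every three days. Reserve other runs for sister cultures in standard B-27. Reports from other groups conflict, so you need that comparison to establish whether masking occurs in your suspended, isogenic cells. Also check that your construct lacks the protective protein Bcl-xL.

Schedule days 12 and 20. Your microRNAs make a day 12 difference plausible, whereas any batch made with Ngn2 alone could take until day 20.

Run mutant and corrected cells together, swapping chambers between runs. Record baseline, add oligomycin, titrate FCCP to the peak, and finish with rotenone and antimycin A, optimizing doses for your chambers. Compare (peak − final)/(baseline − final). Verify viability after lifting and equal maturity before interpreting a lower mutant value as vulnerability under reduced antioxidant support.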